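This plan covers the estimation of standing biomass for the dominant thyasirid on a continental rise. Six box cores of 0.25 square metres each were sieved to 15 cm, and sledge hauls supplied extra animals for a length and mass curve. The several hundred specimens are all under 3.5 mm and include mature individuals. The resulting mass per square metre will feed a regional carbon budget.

The quantitative samples total only 1.5 square metres and end at 15 cm. A zero count over area A gives a 95% upper density limit near 3/A, so two large animals per square metre remain possible. Clumping loosens that bound, and it excludes deeper sediment altogether. At similar shape, doubling length multiplies mass about eightfold, so missed animals could matter. Maturity does not show that growth has ended.

1. We will separate the size data by gear, area, penetration and sieving depth.
2. As the main check, we will inspect archived mud-filled trawl catches and sieve any retained lower core layers separately.
3. Large shells under any name will be compared with ours by larval shell or DNA.
4. Confirmed matches will extend the mass curve, which we will not extrapolate because proportions may change.

Unless deep, high-volume samples show the same size ceiling, the budget will receive "biomass of sampled sizes in the upper 15 cm", flagged as a possible underestimate. We will apply no multiplier, since the sparse field evidence supplies none and the species may really be small.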